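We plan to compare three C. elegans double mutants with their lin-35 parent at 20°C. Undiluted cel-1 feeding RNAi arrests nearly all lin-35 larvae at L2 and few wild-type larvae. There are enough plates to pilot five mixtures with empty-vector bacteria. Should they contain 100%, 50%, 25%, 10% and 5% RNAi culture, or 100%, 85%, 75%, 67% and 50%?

The choice depends on how much reserve lies behind an almost complete response. A count of affected individuals cannot reveal this, because a population just past a threshold looks like one far beyond it. If the margin is slim, the whole transition lies close to full dose.

The poor response of wild type suggests that even lin-35 probably achieves barely enough knockdown to arrest. The wide series could therefore give one saturated mixture and four blank ones, making the doubles seem no more sensitive than their parent.

Take the second series. Although the evidence is thin, two parts cel-1 culture to one part vector can leave only about 5% of lin-35 arrested. Match culture densities before mixing, and select the strongest mixture giving roughly 5–20% arrest, with 67% as the first candidate. There is no need to seek half-maximal arrest when only an increase matters. Then test each double beside both singles on one batch of plates.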